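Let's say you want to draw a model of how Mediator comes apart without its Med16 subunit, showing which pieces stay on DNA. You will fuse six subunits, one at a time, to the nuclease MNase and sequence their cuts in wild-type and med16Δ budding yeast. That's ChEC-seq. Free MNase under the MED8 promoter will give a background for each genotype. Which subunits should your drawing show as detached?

Put the two controls side by side before you draw anything, scaled for depth, in the windows you'll score. Deleting Med16 raises that control's signal in budding yeast. Because all six fusions get divided by it, subunits that stay put can appear to leave together.

Next, blot each fusion. For any whose abundance changes, try rapid Med16 depletion, verifying stable fusion and control. Where nothing shifts, ordinary division serves.

Where only the control shifts, calculate fusion/control and also log2(U/T) inside each library. U is signal in the 500 bases before the transcription start, and T is signal in the 500 centered on the transcription end. Compare genotypes over preselected gene sets with a Wilcoxon rank-sum test.

Someone at the back asks, "How much can we trust that second ratio, and what if it doesn't work?" It separates retained from reduced Mediator subunits across gene sets, but it can miss losses visible in tracks, and it isn't established as better, dose-independent or reliable for single genes. You need unbound gene ends of unchanged accessibility, low and similar control ratios, and a wild-type fusion clearly above them. If those fail or the ratios disagree, use chromatin immunoprecipitation. Otherwise, draw a subunit as reduced when both ratios say so.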